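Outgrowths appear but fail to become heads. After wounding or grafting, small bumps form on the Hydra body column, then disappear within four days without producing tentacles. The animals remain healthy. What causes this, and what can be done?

Most likely the site starts forming a head organizer, but inhibition from the existing head shuts it down before it becomes self-sustaining. In order, I'd consider these causes.

1. The host head is suppressing it. Decapitate just below the tentacles when you operate, removing the foot too for punctures, or place grafts farther from the head while staying above the budding zone. A regenerating head also inhibits, so after holding both cut ends open, cut off the oral half to get an aboral head.

2. The stimulus is too weak or brief. Simple wounds heal quickly, and small body column grafts are usually absorbed. Graft hypostome tissue, or hold wounds open with fine nylon line for 12 to 24 hours.

3. The strain responds poorly to punctures. Basel and 105 form ectopic heads, while AEP can switch on Wnt genes yet form none. This may not apply to grafts. If your stock is AEP-derived or unknown, wound Basel alongside it.

4. The graft is not integrating. Press freshly cut surfaces together, endoderm to endoderm, and hold them on a needle or line for about two hours.

To separate these quickly, run your current procedure on intact and decapitated hosts, alongside fresh hypostome grafts into intact hosts, with 15 to 20 animals each. Rescue by decapitation points to inhibition. If only hypostome grafts work, suspect a weak stimulus or the strain. If even those fail, suspect graft contact. Photograph daily for a week, counting only persistent outgrowths with a hypostome and tentacles.

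If you simply need ectopic head structures, fall back on about 5 µM alsterpaullone for 24 to 48 hours, with a DMSO control. It activates Wnt signaling throughout the animal, so expect scattered tentacles, or use treated tissue as the graft for a local effect.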